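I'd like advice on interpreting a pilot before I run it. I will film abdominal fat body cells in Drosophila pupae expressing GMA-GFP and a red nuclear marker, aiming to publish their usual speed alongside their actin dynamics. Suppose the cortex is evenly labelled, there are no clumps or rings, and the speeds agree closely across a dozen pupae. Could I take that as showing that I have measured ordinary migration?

No. GMA-GFP can change how fast these cells move without producing circular actin structures, and nobody knows why. Agreement among pupae would show precision, but they all carry the same reporter and could share the same bias.

Rebuild the pilot around LifeAct-GFP, which can mark actin in pupal fat body with no detectable speed change. Since that may not hold for every line, raise siblings with and without it at 25°C, all carrying Lsp2-Gal4 and NLS-mCherry.

Record abdominal nuclei in both groups from 16 to 19 hours after puparium formation, at 5-minute intervals. Don't borrow head or thorax controls, because those cells are faster. Clean up the automatic tracks, retain those lasting 1.5–3 hours, and calculate a mean for each pupa. Then find the confidence interval for the difference between genotypes.

A merely nonsignificant difference isn't enough, so add animals if the interval is wide. Publish the labelled cells' speed as ordinary migration only if the interval excludes any bias you would care about. Otherwise, publish the reporter-free speed.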